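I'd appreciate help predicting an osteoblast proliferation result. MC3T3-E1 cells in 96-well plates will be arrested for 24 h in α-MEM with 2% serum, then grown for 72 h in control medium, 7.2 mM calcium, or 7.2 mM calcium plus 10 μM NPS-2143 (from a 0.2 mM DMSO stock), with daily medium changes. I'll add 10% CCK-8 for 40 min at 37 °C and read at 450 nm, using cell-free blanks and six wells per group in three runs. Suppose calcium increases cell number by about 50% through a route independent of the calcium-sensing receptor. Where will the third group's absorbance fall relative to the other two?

If calcium acts independently of the calcium-sensing receptor, blocking that receptor should leave the third group near the calcium group, at about 1.5 times control. That assumes the antagonist is the only additional thing the cells encounter. However, reaching 10 μM from a 0.2 mM stock is a 1:20 dilution, so these wells also contain 5% DMSO, against the usual 0.1–0.5%.

After a day in low serum, each cell suddenly meets about 0.7 M solvent. It shrinks as water leaves, then regains volume over minutes as DMSO enters. Over the following hours, its membranes, cytoskeleton and mitochondria are disturbed, and its return to the cell cycle is impeded. Each medium change renews the exposure. By 72 h, many cells will probably be arrested, dying or detached, and survivors may reduce less CCK-8 per cell. Losing one third of the signal would erase the entire calcium gain, and three days in 5% DMSO is likely to cost considerably more. Cell-free blanks cannot correct this. NPS-2143 may have off-target effects at 10 μM, but these are probably secondary to the solvent.

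The third group should therefore read lowest, below control and far below calcium alone, which could be mistaken for evidence of receptor dependence. The remedy is a 10 mM stock diluted 1:1,000, with 0.1% DMSO in every group and an antagonist-only group to check drug toxicity. Provided the drug itself is tolerated, the third group should then match calcium alone, at roughly 1.5 times the blank-corrected control.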